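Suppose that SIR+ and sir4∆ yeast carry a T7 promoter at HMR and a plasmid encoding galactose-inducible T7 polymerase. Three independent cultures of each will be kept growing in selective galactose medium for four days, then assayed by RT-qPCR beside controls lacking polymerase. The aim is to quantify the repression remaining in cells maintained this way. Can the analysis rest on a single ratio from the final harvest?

Plasmid loss is the obvious worry, but selection is maintained throughout.

The lone, delayed harvest is more interesting, since effects can decay before they are measured. Next-day counts of the compartments that Anaplasma forms inside cells run low, for instance, because some have already emptied. Likewise, HMR represses T7 polymerase about 200-fold two hours after galactose is added to raffinose cultures, but only about 2.5-fold during continuous galactose growth.

Such decay misleads only when the late value is made to stand for the early one. Here the repression that remains is exactly what is wanted, and continuous induction suits the study of long-term escape.

Harvest on day four as planned. Normalise each reporter value to its control transcript, and divide the sir4∆ mean by the SIR+ mean. Report that ratio, with its uncertainty, as repression after four days in galactose.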